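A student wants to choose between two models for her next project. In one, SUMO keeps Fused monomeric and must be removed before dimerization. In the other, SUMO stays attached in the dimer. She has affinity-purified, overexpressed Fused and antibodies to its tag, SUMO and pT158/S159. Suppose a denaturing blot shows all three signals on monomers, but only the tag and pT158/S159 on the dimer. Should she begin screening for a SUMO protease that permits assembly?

**1. Would this blot favor the removal model?**

It would not distinguish the models. The SDS-resistant Fused dimer carries SUMO in a state that antibodies fail to recognize, so the band is blank even with the modifier attached. The same is true of its pS482. The pattern is persuasive because every control seems satisfied: the monomer validates the SUMO antibody, the tag verifies transfer, and pT158/S159 shows that a modification can be detected on the dimer. But accessibility differs between epitopes, and none of these observations tests whether the dimer's SUMO can be reached.

**2. What should she do to find out what her dimer carries?**

She should turn it into monomers and probe those. First she runs the purified Fused on an SDS gel and cuts out the dimer, locating it with size standards. Without this step, subunits from the dimer would mingle with the SUMO-bearing monomers already present. Next she electroelutes the protein, concentrates it, and lets it stand in 2× SDS loading buffer for 4 to 8 days at −18°C. Finally, she loads it beside an equal aliquot of intact isolated dimer and blots for SUMO and the tag.

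**3. How does that result decide the project?**

She begins by confirming that the tag runs as dimer in the intact lane and as monomer in the treated lane, since the comparison is valid only then. She then compares SUMO signal relative to tag signal. An increase after dissociation means that SUMO was on the dimer all along, which is the outcome to expect for Fused. The proposed screen would then be seeking an enzyme to explain a loss that never occurred. On seeing SUMO in the released monomers, she should set the screen aside and pursue the model in which the dimer retains it.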